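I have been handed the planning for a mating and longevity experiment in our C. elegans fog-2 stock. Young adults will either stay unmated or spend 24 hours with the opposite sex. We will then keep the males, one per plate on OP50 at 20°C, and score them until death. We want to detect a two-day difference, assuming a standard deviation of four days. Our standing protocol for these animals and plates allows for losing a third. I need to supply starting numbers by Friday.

A hasty estimate would inflate this experiment by applying the losses of fog-2 females to everything with that genotype. For females, I would expect only 40–45% to die of old age. Over half of virgins can rupture through the vulva, although very few dry out on the wall. Even a day of mating, which nearly removes rupture, costs about half through internal hatching. Findings differ among laboratories, so anyone following females should check those figures in a lifelong pilot.

We are scoring males, though. They have no vulva and carry no embryos, so neither event can happen. Their partners leave the experiment after a day, and what becomes of them costs us no observations. Males really are prone to leaving the food and climbing the wall, and our standing allowance was set for them. I can plan in the ordinary way.

First, I need the number of deaths. At 80% power and two-sided 5% significance, that is about 16 × (standard deviation / difference)². With our values, 16 × (4 / 2)² gives 64 per group.

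Second, I divide by our usual retention of two-thirds, which gives 96 males per group.

Third, I will set up spare crosses, each with a single male, and confirm mating by looking for progeny. The mated group needs 96 males that actually mated.

Fourth, I will fix the scoring rules in advance and note the date and reason whenever an animal is lost. Missing or desiccated males will be censored as usual.

Finally, I will compare the survival curves with a log-rank test and list the losses in each group beside them, which will also show whether our allowance held. Friday's request will be for 96 males per group, plus the spare crosses.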